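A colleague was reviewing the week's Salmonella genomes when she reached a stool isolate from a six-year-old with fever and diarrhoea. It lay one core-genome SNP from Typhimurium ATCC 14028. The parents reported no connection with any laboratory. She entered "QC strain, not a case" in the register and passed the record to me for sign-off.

Most people would first blame the control culture, but this match cannot exclude the child. Descendants of ATCC 14028 circulate in food, animals and water with core genomes indistinguishable from laboratory stocks. Restore the provisional case, with source unresolved. Ask every laboratory that handled the stool whether and when it used the strain. Check the assembly for engineered markers, which indicate laboratory origin, and newly acquired natural plasmids or prophages, which favour outside circulation. Finding neither settles nothing. Take a food and animal history, and have fresh stool cultured independently.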